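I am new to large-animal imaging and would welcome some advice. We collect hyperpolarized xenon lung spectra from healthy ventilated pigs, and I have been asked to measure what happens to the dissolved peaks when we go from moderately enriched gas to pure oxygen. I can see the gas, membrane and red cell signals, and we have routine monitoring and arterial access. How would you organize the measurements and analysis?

Pair every spectrum with an arterial oxygen pressure (PaO₂) taken just beforehand, and make that your horizontal axis. Saturation will sit near 100% and tell you almost nothing. Human experience suggests a red cell shift that rises and levels off, but in pigs it moves downward and apparently continues after hemoglobin is full.

Between 40% and 100% oxygen, expect to lose about 2 ppm. A working estimate is 208.8 − 0.01 × (PaO₂ − 180) ppm over roughly 180 to 390 mmHg. It is only lightly supported and applies to healthy pigs alone.

To check it, use several oxygen levels, settle for about 20 minutes at each, and finish by repeating baseline. Use the same breath-hold volume, and give no contrast beforehand. Fit the time signal with a Voigt membrane line and Lorentzians for the other two, seeded from your own average, because human bounds can miss the peak.

Confirm that the membrane stays near 197 ppm while the red cell peak approaches it. If they travel together, suspect your reference. Then regress shift on PaO₂, trying its logarithm too.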